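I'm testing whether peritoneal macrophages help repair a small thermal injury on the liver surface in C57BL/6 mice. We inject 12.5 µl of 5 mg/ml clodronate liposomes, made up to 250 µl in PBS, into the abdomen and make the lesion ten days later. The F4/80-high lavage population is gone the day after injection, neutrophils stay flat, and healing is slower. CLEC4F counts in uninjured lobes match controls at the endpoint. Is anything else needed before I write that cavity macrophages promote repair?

Yes, you need to separate cavity loss from liver loss. Your 0.0625 mg dose avoids obvious inflammation, yet enough escapes into blood to wipe out most Kupffer cells by the next day. Their monocyte-derived successors switch on CLEC4F, so your matching counts are compatible with extensive turnover.

Keep the dose, and harvest treated and control animals at 24 hours, on injury day and at the end. Count F4/80-high, CD11b-intermediate liver cells with no TIM4 requirement, then ask what percentage express it. If numbers rebound while that percentage stays low, you are injuring a repopulated liver. Take lavage and omentum as well, reading omental TIM4 separately in CD102-positive and CD102-negative cells. Add lineage tracing if you extend the experiment, because recruits can gain TIM4.

Next, try restoring repair with 100,000–200,000 purified congenic cavity macrophages on day eight, and check where they lodge, including the omentum. It is not established whether replacement Kupffer cells change healing, which makes this arm essential. For now, write that repair slowed after macrophage depletion involving multiple tissues.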